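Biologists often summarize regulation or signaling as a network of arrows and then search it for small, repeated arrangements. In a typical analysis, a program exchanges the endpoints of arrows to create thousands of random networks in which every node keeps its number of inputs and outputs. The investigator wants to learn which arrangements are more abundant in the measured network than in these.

Such a result needs replication. Because each random network descends from the preceding one, thousands may cover only a narrow range of possibilities, and significance can change enormously between runs. Perform at least four with different seeds, then compare their null distributions and conclusions. Where they conflict, add exchanges before and between samples, and leave significance undecided if the conflict persists. Agreement is reassuring but does not prove uniform sampling.

Fix the statistic in advance as well. Many programs divide each count by all connected subgraphs of equal size. Randomization alters this divisor, which can reverse the verdict, so calculate both versions.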